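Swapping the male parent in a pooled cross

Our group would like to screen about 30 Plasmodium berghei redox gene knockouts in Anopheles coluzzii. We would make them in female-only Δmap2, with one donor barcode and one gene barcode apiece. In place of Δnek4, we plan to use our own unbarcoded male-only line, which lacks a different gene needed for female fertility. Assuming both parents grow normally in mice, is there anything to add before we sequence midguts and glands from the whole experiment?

Add a small replicated trial of that exact pairing. When the male is Δnek4, the Δmap2 barcode ends up below its expected 50% of reads, and highly variable, in Anopheles coluzzii oocysts and sporozoites. Mouse blood gives no warning. Your male may or may not change that, and if it doesn't, you would finish with hits that all need confirming as individual knockouts.

Take drug-selected blood 5–8 days after transfection, midguts 12 days after feeding and glands at 21 days. At each point, calculate donor barcode reads over total barcode reads. Look at a few midguts under the microscope too, because the ratio is blind to losses affecting both barcodes equally.

If oocysts are sparse, improve the infection and rerun the PCR before replacing the clone or donor. If they are numerous but the ratio is low or unstable, retest with Δhap2 females first, since those work with Δnek4. Either donor will miss genes rescued by the male's copy. If oocysts are numerous and the ratio stays around half, keep your pairing and run the screen.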